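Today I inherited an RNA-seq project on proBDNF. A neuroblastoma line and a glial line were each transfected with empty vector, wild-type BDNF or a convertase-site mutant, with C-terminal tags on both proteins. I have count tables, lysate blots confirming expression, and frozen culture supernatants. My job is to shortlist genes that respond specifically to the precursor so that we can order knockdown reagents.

The shortlist depends on the mutant cultures having seen precursor with hardly any mature BDNF. Nothing I have establishes that. Lysates can miss cleavage during or after secretion, and these two hosts may carry different proteases.

GDF15 is the warning here. Its R193A mutant holds up in SW480, while Caco-2 still makes a mature-sized product from it, possibly using residues 209–212. That site is unproven, and I cannot tell from one protein whether BDNF will do likewise. The supernatants therefore come before the counts.

1. I will search the full construct, including the mature region, for any two arginines with two residues between them. Hits are only candidates because folding may bury them.
2. I will predict fragment masses using 0.11 kDa per residue, add tags and glycans, and note which pieces my antibody can see. A nearby cut could look just like normal maturation.
3. I will blot reduced supernatants from all three transfections in both lines, probing the tag to exclude endogenous BDNF. Medium from a host where this mutant is known to resist cutting will be my reference.
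4. I will divide mature signal by mature plus precursor signal, then compare mutant against wild type within each line. Precursor stuck in the matrix could push this number up.
5. If the mutant gives a small band, I will treat fresh cultures separately with convertase and metalloproteinase inhibitors. To locate the cut, I can have its N-terminus identified or mutate the suspected second site and verify that the protein is still secreted.

Only a line with negligible mature protein gets to contribute precursor-specific genes. Elsewhere, a response to mature BDNF could land on my list, and a difference in processing could masquerade as a difference between neuronal and glial signaling. If neither line passes, we need another host or construct before ordering anything.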